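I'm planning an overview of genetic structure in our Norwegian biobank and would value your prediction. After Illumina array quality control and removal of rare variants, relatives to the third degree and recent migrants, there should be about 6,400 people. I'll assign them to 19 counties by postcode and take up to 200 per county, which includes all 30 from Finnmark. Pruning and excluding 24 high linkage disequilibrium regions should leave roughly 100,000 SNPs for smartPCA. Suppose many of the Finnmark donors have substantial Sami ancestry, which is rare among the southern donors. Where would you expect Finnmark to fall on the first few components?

Let's begin with what PCA responds to, which is allele frequency differences shared across many SNPs, weighted by how many people carry them. It never sees our county labels. Sami ancestry brings strong drift and a Siberian-related contribution, so its divergence from southern Norwegians is roughly ten times that between typical southern counties. Troms and Nordland probably add carriers to the same axis.

Could having 30 people against 200 elsewhere manufacture a separation? Let's imagine Finnmark had no distinctive ancestry. Its donors would then sit in the main cloud, with a somewhat noisier average. Sampling alone would need to push them in one direction across 100,000 SNPs, which it won't do. Small numbers generally weaken a group's pull on the components, and our cap partly offsets that. Sampling can change the axis order and plotted distance, but it is unlikely to erase divergence this large.

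What else could mimic the signal? We've removed close relatives, recent migrants and long linkage blocks, which are the main candidates. Finnish or Kven ancestry could contribute to a similar shift, so we would need references to call the axis specifically Sami.

What could hide it? By default, smartPCA repeatedly removes people beyond six standard deviations. A group making up roughly 1% of our sample can exceed that on its own axis, so we should set numoutlieriter to 0 to keep the most informative donors.

We should expect Finnmark to stand apart at one extreme of a leading component, most likely PC1, though possibly PC2. Its donors should form a long tail according to their Sami ancestry, with some overlapping the main cloud and Troms lying in between. The other early components should mostly describe southern and western regional structure. That separation would reflect real ancestry, although its plotted length is not a calibrated genetic distance.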